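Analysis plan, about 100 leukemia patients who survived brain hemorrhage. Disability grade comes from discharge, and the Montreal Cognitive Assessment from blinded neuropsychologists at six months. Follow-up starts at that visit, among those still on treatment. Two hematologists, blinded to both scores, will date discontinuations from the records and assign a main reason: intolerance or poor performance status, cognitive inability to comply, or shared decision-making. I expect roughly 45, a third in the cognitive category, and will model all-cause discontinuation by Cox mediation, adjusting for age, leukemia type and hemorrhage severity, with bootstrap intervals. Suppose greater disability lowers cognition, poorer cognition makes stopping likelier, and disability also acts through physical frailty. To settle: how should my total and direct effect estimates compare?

I have two routes from disability to stopping, one through cognition and one through frailty, and both push the same way. The total effect contains both, while the direct effect retains the frailty route.

I wonder first whether the cognitive category makes this circular. It would if the MoCA score defined an event, or if I analysed only cognitively attributed stops. But the outcome is any discontinuation, dated by people blind to the scores, and relabelling all fifteen or so cognitive cases would change nothing in the model. If poor cognition leads clinicians to stop treatment, that is the very pathway I am estimating.

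I also consider that hazard ratios are non-collapsible, so adding a strong predictor such as MoCA can push the disability coefficient away from 1 even without confounding. With about 45% stopping, this could mask some attenuation, but it would overturn the ordering only if mediation were weak. I would take the effects from the mediation decomposition rather than simply subtracting two Cox coefficients.

So I expect the total hazard ratio to exceed the direct one, with both above 1 and the total roughly equal to the direct multiplied by the indirect. Purely for illustration, a direct ratio of 1.6 and an indirect ratio of 1.4 give about 2.2. The direct effect should persist because of frailty, although with 45 events its interval may include 1. I would not expect the proportion mediated to equal the third labelled cognitive, since those labels do not measure it.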